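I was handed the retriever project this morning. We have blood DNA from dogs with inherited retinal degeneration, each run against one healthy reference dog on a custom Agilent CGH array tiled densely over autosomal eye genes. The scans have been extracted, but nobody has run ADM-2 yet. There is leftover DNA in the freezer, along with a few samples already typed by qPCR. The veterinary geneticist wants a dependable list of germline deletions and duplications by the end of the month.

The standard way to get a dependable list is to turn up the threshold, but that selects for length as much as for truth. The score is approximately |mean log2 ratio| × √(probe count) / noise. At equal noise, sixty-four probes drifting at −0.35 give a numerator of 2.8, while a real deletion with four probes at −1 gives only 2. At threshold 8 I could lose half the real variants and keep the drift.

What I need is a test of probe height. A dog with one copy should sit near −1, and one with three copies near +0.58. Drift rarely gets there.

First I'll check derivative log ratio spread, hoping for 0.2 or lower and rehybridizing anything at 0.3 or higher. Then I'll call at 6, with Fuzzy Zero disabled and both centralization and GC correction enabled. Two probes will be enough, provided the absolute mean exceeds 0.3.

Next comes the part that matters most. A call stays only if a third or more of its probes reach −0.8 for a deletion or +0.5 for a duplication. For three-probe calls, I'll insist on two.

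After that I'll look through every dog's plots, including eye genes with no call, because the software overlooks things. I'll mark candidates likely, possible or unlikely, judging by their neighbours and the array's scatter, and ask a labmate to review them. Anything I report gets qPCR, however good it looks, especially near a centromere.

I shouldn't assume the numbers transfer, as they rest on limited human data. Before committing, I'll tally which verified and disproved calls survive each setting, making sure to include small variants, since big ones survive everything. If real ratios look compressed, I'll soften the probe cutoffs. I'll also duplicate a few hybridizations to see how much one run misses. None of this amplitude filtering should be reused on tumours or mosaics, whose real shifts are shallow.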